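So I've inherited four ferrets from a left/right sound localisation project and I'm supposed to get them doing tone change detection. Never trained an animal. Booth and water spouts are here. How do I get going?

Start by running them on their old localisation task for a week, which tests the rig and lets trained ferrets teach you the routine. First get handling training, and confirm with your vet that the approval covers you, the new task and water regulation. Five days on and two off is common, with daily weights and top-ups to the protocol's minimum.

Then I'd train go/no-go. Reward holding at the centre spout, building from 0.2 to about 2 seconds. Play repeating tones, say 1 kHz, 200 ms and 65 dB SPL, then jump an octave and give free water at one side spout. Once they anticipate it, require a response within two seconds for 0.1 to 0.2 ml.

Randomise the change time so they can't just count, and add 20 to 30% no-change trials, with a five second timeout for false alarms. Animals trained only on left/right choices may respond every time, hiding what they can hear. This doesn't happen everywhere, so check each ferret's hits and false alarms separately. If both stay near 100%, reward withholding on no-change trials too, building from one second to the full window.

Run two 20 minute sessions daily, shrinking the change after three sessions above 80% hits and below 20% false alarms. Expect one to two months.

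If they won't wait, try left for same and right for different, though it's usually slower to learn. Change one thing at a time, and go back a step whenever they stop working.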